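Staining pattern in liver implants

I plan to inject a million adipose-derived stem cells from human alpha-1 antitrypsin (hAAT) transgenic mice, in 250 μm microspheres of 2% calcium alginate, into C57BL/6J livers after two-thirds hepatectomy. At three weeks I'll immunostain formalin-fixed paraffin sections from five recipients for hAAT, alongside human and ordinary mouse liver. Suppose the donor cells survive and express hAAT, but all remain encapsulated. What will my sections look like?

Only the donor cells make hAAT, so cellular staining should follow their location. Human liver will show cytoplasmic staining of hepatocytes, while ordinary mouse liver should be negative with a human-specific antibody.

Could antibody sticking to alginate imitate surviving cells? Such binding would give a diffuse film or rim over acellular gel. It would not produce cytoplasmic staining around intact, counterstained nuclei, and cell-free gel within each sphere shows you the background directly. A faint haze, whether from sticking or from secreted hAAT, would therefore not change the reading.

Your sections should show discrete groups of hAAT-positive cells inside round or distorted capsule profiles at the injection sites. These will be up to roughly 250 μm across, often smaller because of shrinkage and off-centre cuts. The alginate may look pale or partly washed out, with a thin rim of host inflammatory or fibrous tissue. The surrounding hepatocytes will be negative, with no donor cells scattered through the liver plates, and sections that miss the implants will show no positive cells.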